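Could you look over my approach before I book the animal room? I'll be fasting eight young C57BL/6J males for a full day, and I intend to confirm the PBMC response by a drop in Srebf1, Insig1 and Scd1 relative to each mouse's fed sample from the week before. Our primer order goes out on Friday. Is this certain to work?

It's the right readout, but results differ between labs, so check it in your colony. Add Cpt1a, Slc25a20 and Plin2 to Friday's order without making their rise a requirement. In mice like yours, these human fasting markers can suggest failure after a good fast, with Plin2 falling and the others showing no clear increase.

Run all six on your paired samples, drawn at the same hour, and confirm weight loss, higher ketones and stable references. Judge the eight mice together. If the added genes rise, they're usable too. If only your original three behave as predicted, proceed with those.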